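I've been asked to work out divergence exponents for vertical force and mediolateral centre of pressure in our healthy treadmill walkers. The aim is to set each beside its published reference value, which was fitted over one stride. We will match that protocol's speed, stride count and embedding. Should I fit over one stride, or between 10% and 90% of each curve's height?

Two signals with one time limit make me pause. When things unfold at different rates, a common limit catches them at different stages, and comparing them confuses stage with substance. Vertical force stops rising steeply at about 0.5–0.75 stride, while mediolateral centre of pressure continues to 1.5–2. A one-stride slope thus includes plateau in one case and misses some rise in the other.

But I am not ranking the two signals. Each goes beside its own published value, and that value is defined by a one-stride fit. Fitting by height would produce a different quantity, and I might mistake the gap for something about our walkers. Conventional fits are the right ones for this purpose, so I'll fit both curves from zero to one stride and state that window in the table.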